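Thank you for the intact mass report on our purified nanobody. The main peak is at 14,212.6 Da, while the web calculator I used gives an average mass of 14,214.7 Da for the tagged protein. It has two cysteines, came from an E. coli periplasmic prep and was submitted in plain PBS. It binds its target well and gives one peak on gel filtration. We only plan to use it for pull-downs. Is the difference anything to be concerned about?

No, this is just what you would expect. The calculator assumes reduced cysteines, and forming the conserved nanobody disulfide removes two hydrogens, or 2.0 Da. That gives a predicted mass of 14,212.7 Da, within 0.1 Da of your measurement. The periplasm supports disulfide formation, and your binding and gel filtration results also point to properly folded protein, so no further checks are needed.

Go ahead with the pull-downs. Leave DTT and TCEP out of the binding and wash buffers unless your target needs them, and include a control with beads alone or an unrelated nanobody. If you plan to elute by boiling, coupling the nanobody covalently to the beads will keep most of it out of your eluate.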